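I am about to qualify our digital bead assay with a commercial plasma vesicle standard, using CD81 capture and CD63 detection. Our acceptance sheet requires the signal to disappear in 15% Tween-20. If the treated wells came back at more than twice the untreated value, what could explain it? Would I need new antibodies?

Requiring Tween-20 to erase the signal can fail perfectly good antibodies, because this detergent can raise real vesicle signal, nearly threefold at 15%. Evidence comes from just one standard, and the cause is unknown. Fragments might retain both markers, or epitopes might become more accessible.

Repeat with detergent matched across samples, blanks and calibrators. If the corrected signal persists, keep your antibodies and try cooled sonication, initially for 20 minutes. Put that on your acceptance sheet only if the signal approaches background and each antigen remains detectable on its own.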